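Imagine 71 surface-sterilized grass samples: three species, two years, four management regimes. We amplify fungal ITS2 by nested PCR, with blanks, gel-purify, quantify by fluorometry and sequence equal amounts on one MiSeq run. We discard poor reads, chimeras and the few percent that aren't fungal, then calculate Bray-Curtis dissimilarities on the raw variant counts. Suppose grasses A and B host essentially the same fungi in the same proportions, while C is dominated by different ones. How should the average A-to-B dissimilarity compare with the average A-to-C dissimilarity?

Bray-Curtis dissimilarity on raw counts responds to library size as well as composition, so the main concern is whether sequencing depth could differ systematically among grasses, years or management regimes. Two samples with identical proportions but a twofold difference in depth have a dissimilarity of 0.33, and a threefold difference gives 0.50. Samples dominated by different fungi might, as a rough estimate, score 0.8 or higher. For depth alone to bring A and B to that level, their libraries would have to differ about ninefold on average.

The procedure makes such a gap unlikely. Products are gel-purified, quantified and pooled in equal amounts, which largely removes differences in original fungal biomass and PCR yield. All samples share one run, so there is no run effect to align with species or year. Host DNA could undo this balance if it consumed most of the reads from one grass, but only a few percent of reads are non-fungal. Ordinary variation in pooling, amplicon length and quality filtering will add some dissimilarity, but should fall well short of the gap required.

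Nested PCR can also distort proportions and amplify stray contaminants. However, the same fungi in A and B should experience much the same primer bias, and the blanks would reveal substantial contamination. Random amplification differences would raise the A-to-B value somewhat, but are unlikely to erase the contrast with a grass dominated by other fungi.

The average A-to-B dissimilarity should therefore be clearly lower than the average A-to-C dissimilarity. It should sit near the variation among samples within A or B, above zero because of sampling and residual depth differences, while A-to-C should lie much closer to one. Converting counts to proportions would reduce the depth contribution, but should leave this ordering unchanged.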